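In cultured human preadipocytes, a metabolite can fall inside drug-treated cells, rise in the medium, and still reproduce the drug's browning effect when added. When searching metabolomics data for a metabolite that mimics a drug, it is therefore unsafe to shortlist only what rises inside treated cells. Absence from the processed medium table is also unsafe grounds for rejection, because intensity thresholds discard weak but real peaks.

Select candidates by their specificity to the phenotype instead. This costs an extra treatment group, but can narrow more than a dozen candidates to one or a few.

1. Choose a related drug, ideally one sharing the known target, and confirm that it does not produce the phenotype.
2. Profile cells and medium at baseline and after vehicle, active drug or comparator. Start with 24 hours and six biological replicates.
3. Control the false discovery rate, then remove medium ingredients and changes driven by the medium alone.
4. Prioritize metabolites changed in either direction by the active drug but not by the comparator (Tukey test, p < 0.05).
5. Look for these candidates in the raw medium files, including below the usual intensity threshold.
6. Titrate each onto cells, scoring the phenotype against vehicle and a positive control, and measure viability.

A cellular pool reflects synthesis and uptake minus consumption and export, so its level does not reveal flux. Secretion is a possible explanation for a fall inside with a rise outside, but drug-damaged cells could also leak the metabolite. The procedure works either way, because adding the candidate tests its activity directly. That activity does not establish that the drug acts through it.

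When no comparator exists, compare each candidate's raw medium peaks between drug and vehicle. Then try those that rise in the medium first, a ranking whose error rate is unknown.

The match between specificity and activity rests on one metabolite, myristoylglycine, in SGBS preadipocytes, with browning zafirlukast compared against non-browning montelukast. Longer acylglycines rise inside these cells with both drugs, and palmitoylglycine and oleoylglycine are inactive. For other drugs, donors or animals, assume that a falling metabolite remains a candidate until tested.

By default, keep decreases alongside increases, inspect the raw medium data, and test the drug-specific candidates first.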